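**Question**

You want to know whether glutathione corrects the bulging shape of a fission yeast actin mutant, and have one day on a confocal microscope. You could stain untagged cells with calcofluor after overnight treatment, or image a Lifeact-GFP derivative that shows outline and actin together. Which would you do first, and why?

**Model answer**

The second option leaves a marker in the cells while they build their shape. Markers can alter what develops: a driver used to label fly neurons apparently stunts their branches, possibly through toxicity. Lifeact can err the opposite way, partly correcting a mutant's shape. Treated and control cells might both begin improved, making an effective supplement seem useless.

I would therefore start with calcofluor, scoring septum width and curvature separately. Masking is only a possibility, so before interpreting any Lifeact negative I would compare mutant and wild type with and without reporter and glutathione. If untagged cells did not respond, I would delete a glutathione-degrading enzyme and retest against untreated double mutants. Stronger rescue would suggest that the intact molecule acts.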